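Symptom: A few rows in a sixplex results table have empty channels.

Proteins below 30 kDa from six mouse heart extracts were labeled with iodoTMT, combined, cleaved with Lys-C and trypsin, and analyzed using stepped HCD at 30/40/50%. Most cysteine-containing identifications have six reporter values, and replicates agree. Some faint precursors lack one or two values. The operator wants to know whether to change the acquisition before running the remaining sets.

Likely cause: Weak precursors give few ions, so some reporters fall below the detection limit.

What to rule out: Empty channels can reflect insufficient collision energy when the labeled molecules are undigested proteoforms. These sequence well at settings that liberate little reporter signal, leaving most identifications incompletely quantified. The remedy in that case is an 80% HCD scan for reporters alongside a 25% CID scan for sequence. Here, however, Lys-C and trypsin turned the proteins into peptides before injection. Stepped HCD supplies enough energy for both jobs on peptides, and splitting them would slow the cycle for little benefit.

Action:

1. Run the remaining sets with the existing method.
2. Apply your normal reporter signal-to-noise and co-isolation filters.
3. Set aside weak, incomplete spectra, and do not treat blanks as measured zeros.
4. Summarize the remaining labeled peptides by site or protein as usual.

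If an important peptide is among the faint ones, load more material or allow a longer injection time.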